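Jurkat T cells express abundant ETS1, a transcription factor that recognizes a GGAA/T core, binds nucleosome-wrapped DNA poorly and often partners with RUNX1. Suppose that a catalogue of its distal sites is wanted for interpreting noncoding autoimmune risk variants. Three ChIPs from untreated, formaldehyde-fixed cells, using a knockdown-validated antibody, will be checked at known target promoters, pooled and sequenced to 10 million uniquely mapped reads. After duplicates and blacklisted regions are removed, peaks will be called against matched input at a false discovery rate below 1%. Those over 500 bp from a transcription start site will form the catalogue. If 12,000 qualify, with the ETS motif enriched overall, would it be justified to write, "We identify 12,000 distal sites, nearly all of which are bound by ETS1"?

Let's see what could put a false site on that list. Ten million reads is modest, but that mostly loses weak sites, and the sentence doesn't claim completeness. Duplicate removal and the blacklist handle PCR stacks and notorious repeats, while matched input should absorb Jurkat's copy-number changes. The 500 bp cutoff will admit some promoter flanks, though that only affects what we mean by distal.

So can the 1% false discovery rate carry "nearly all"? At best, it says that few peaks are chance excesses over input. Input never goes through the immunoprecipitation, so any DNA recovered through sticky chromatin, beads or antibody cross-reaction counts as real enrichment. Knockdown validation shows that the antibody recognizes ETS1, but doesn't tell us which of these peaks depend on it. The promoter checks show that the ChIP works at strong targets outside the catalogue, and pooling removes our chance to see whether weaker distal peaks recur.

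Perhaps the motif rescues it? GGAA/T occurs about once every 64 bp, counting both strands, so almost any peak contains the core. A longer motif is more informative, but suppose it occurs in 60% of true sites and 10% of background. A half-false catalogue would still show 35%, which is overwhelming enrichment across 12,000 peaks. Nor could we simply discard peaks lacking it, since RUNX1 can help ETS1 occupy poor matches.

The nucleosome behavior gives us a better handle. Real sites should lie mostly in open chromatin, so peaks in closed regions would be suspect. But open, active regions are also prone to nonspecific recovery, so accessibility alone can't confirm binding. And since autoimmune variants concentrate in T-cell enhancers anyway, false peaks there would produce convincing but mistaken ETS1 explanations.

That leaves the bound fraction unmeasured. It could be high, but "nearly all" isn't justified. I'd write, "We identify 12,000 candidate distal ETS1 sites, enriched as a group for the ETS motif." Before using them to interpret variants, I'd keep those that overlap accessible chromatin in Jurkat cells and lose ChIP signal when ETS1 is depleted.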